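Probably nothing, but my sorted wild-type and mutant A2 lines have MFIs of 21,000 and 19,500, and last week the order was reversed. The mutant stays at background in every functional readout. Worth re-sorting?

No, I wouldn't re-sort. Those MFIs differ by about 7%, which is within ordinary staining and instrument variation, and the order swapping between weeks is what you'd expect from well-matched lines. A gap that small can't plausibly explain a mutant sitting at background while wild type responds.

Carry on with your experiments, and freeze some early-passage vials of both if you haven't already. Stain the lines side by side every few weeks and with key experiments, tracking the mutant to wild-type ratio, since raw MFI moves from day to day. Save a histogram overlay too, as it makes the expression control for your figure.

I'd only thaw fresh cells or re-sort if one line became consistently dimmer by around 1.5-fold to twofold, or developed a growing negative population.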